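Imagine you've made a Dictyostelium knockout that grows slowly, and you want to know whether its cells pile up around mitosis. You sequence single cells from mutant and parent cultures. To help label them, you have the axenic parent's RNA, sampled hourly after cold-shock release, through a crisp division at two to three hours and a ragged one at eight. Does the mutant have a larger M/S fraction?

Build your labels on the crisp division, and you might report a pileup as a shortage. That first cycle poorly matches normal M/S expression, transcripts run ahead of division, and by three hours you're measuring growth genes.

So skip hours zero to two. Take genes that peak at five to seven hours, significantly above hour three, and score both strains with one cutoff. Then compare the fractions. This classifier hasn't been benchmarked, and cells stalled in late G2 can score high too, so check with a PCNA reporter before claiming a mitotic defect.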